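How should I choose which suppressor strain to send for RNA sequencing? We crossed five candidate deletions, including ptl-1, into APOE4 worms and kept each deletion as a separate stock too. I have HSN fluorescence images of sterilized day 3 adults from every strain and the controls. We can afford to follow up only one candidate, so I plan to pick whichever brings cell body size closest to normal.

Rescore before spending the money. Your ranking could reject a real suppressor, because losing ptl-1 enlarges the apparent soma even without APOE4. Rank candidates by the share of proximal axons showing additional square turns, odd diagonals or forward hooks. Such shapes mimic miswiring but build up with adult age. Keep a second tally for blebbed, beaded or absent neurons, which are less dependable, and verify absences without fluorescence. Path scoring has only one laboratory behind it, so sequence a candidate that also reduces internal hatching in fertile siblings and whose deletion-only stock scores near control.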